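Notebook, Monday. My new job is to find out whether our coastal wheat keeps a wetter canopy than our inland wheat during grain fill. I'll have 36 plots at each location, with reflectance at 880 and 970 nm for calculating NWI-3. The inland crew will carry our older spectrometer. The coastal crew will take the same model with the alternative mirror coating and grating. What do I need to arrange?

I must get both units reading the same wet and dry plots simultaneously, each following its normal routine. Different mirrors plus grating give offset wheat NWI-3 in one model, though that's only reported in passing. I can't trust white referencing to erase it, so simply comparing location means could mislead me.

If the paired differences are trivial beside my target effect, I'll pool. If they're systematic, I'll try a mean adjustment, or a line if they track the index, and verify on unused plots. Without pairs, or with large erratic differences, I'll compare within locations only and call the location contrast confounded.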